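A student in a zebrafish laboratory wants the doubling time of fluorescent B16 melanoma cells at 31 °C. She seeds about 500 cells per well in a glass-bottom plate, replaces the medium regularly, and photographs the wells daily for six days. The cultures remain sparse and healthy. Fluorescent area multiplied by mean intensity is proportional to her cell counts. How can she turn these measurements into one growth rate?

Begin with what changes cell number, N. If cells divide at rate b and die at rate d, then dN/dt = (b − d)N. When both rates are steady, their difference is a constant, k, and integration gives N(t) = N(0)exp(kt).

That assumption can fail inside a larva. Yolk may support little growth, and an expanding melanoma graft can fall abruptly at 5 to 6 days post-fertilization, probably through host rejection. Because this differs from lab to lab, anyone grafting cells should check daily curves at two sites before summarizing them.

These cells, however, are in wells. They have no host to reject them, and they have room and fresh medium. Cooling slows their division, which simply lowers k. The ordinary exponential fit is appropriate.

Since her signal is B = cN for a constant c, taking logarithms gives:

ln B(t) = ln B(0) + kt.

She should regress ln B on time for each well, inspect the residuals as usual, and report the doubling time as (ln 2)/k, with uncertainty from independent cultures.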